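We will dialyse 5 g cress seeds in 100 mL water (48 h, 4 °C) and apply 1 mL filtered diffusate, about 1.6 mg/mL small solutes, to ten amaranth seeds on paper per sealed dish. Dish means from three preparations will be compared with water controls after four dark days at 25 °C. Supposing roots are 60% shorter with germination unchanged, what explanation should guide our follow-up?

Our working explanation will be that cress seeds release one or more small, water-soluble substances that inhibit amaranth root elongation. Follow-up will aim to identify them through a dilution series and fractionation, using root length to track activity.

Dissolved material could also shorten roots simply by making water harder to take up, but this diffusate is too dilute for that to explain the result. If the solutes average 100 to 200 g/mol, 1.6 mg/mL is roughly 8 to 16 mM, giving an osmotic potential of about −0.02 to −0.04 MPa. Even if it were all a salt such as potassium chloride, the value would be only about −0.1 MPa. Cutting root growth by 60% through water stress generally takes several tenths of a megapascal or more. Sealing the dishes limits evaporation, and ten tiny seedlings will take up too little of the 1 mL to concentrate it much.

The rest of the design supports a chemical effect. No cress seedlings are present to compete with the amaranth, and the controls share the same volume, paper and incubation. Unchanged germination indicates that the seeds remain viable and points towards an effect on growth, while agreement among the three preparations would show that the activity is reproducibly released. We will therefore separate the diffusate by charge and polarity and assay each fraction at its original concentration.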